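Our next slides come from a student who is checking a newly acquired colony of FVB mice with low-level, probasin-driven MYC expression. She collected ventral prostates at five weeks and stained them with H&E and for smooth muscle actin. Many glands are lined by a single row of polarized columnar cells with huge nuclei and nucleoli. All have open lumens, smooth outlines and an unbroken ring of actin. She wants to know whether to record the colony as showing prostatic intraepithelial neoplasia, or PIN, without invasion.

Most of you would read the architecture on H&E, follow the actin around each gland, and call this PIN. Let us consider whether that is enough.

Actin becomes a poor guide in these animals once cribriform lesions develop, with cells piling up and bridging the lumen. Those glands can shed almost all their muscle while they still have basal cells and remain in situ. A bare border then tempts you to diagnose cancer, and to be certain you need both infiltration and complete absence of keratin 5 or p63 staining.

But look at what she has. Every ring is unbroken. There is no bare border to interpret, and nothing extends into the stroma. The open lumens and preserved polarity agree, as does the age, since PIN appears by four weeks and microinvasion takes about a year. Don't let the nucleoli alarm you, because they are typically enormous at this stage.

So your first instinct was right. She should record PIN without invasion, using the slides she already has.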